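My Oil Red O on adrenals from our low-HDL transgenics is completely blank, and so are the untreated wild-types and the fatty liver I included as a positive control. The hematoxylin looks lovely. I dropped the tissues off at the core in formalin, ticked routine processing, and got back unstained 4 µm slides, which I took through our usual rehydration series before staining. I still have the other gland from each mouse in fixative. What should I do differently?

Routine processing means paraffin embedding, and its alcohols and xylene dissolved the lipid. Those slides and blocks can't be rescued, but your spare glands should work if they are in formalin rather than ethanol.

Rinse them in PBS, sink them in 30% sucrose overnight at 4°C, and freeze in OCT. Request 8 to 10 µm cryosections on charged slides, writing "frozen, for Oil Red O, no solvents" on the form.

Air dry, skip the rehydration series, dip in 60% isopropanol, and stain for 10 to 15 minutes in freshly filtered working solution. Rinse briefly in 60% isopropanol, then water, counterstain, and use an aqueous mountant without dehydrating.

Try unprocessed fatty liver and one wild-type gland first. The cortex should be bright red.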